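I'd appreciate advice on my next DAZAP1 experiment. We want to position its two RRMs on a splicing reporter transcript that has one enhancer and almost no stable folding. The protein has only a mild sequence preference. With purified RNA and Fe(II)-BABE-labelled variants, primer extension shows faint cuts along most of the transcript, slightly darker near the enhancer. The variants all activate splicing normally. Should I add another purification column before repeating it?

Greater purity is unlikely to help, because DAZAP1 itself is probably cutting from weak sites on uncovered RNA. Give it competitors instead. Make the reaction 9% in splicing-competent nuclear extract, including ATP (1 mM) and creatine phosphate (20 mM), and use around 1 µM conjugate with 0.1 µM transcript. Although extract absorbs some radicals, its proteins may shield those sites and leave clearer enhancer cuts. The gain is uncertain, so titrate conjugate with and without extract, judging each lane against mock-conjugated cysteine-free protein under identical conditions.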